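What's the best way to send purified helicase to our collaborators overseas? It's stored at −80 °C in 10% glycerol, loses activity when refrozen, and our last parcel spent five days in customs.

I'd send the existing frozen aliquots on dry ice with a specialist courier, such as World Courier, that will replenish it during customs holds.

1. Pack for at least a week. Allow roughly 20 kg of dry ice in a thick-walled, vented insulated box, with the tubes in a secondary container in the middle and a temperature logger beside them.
2. Have your collaborators' customs broker approve the paperwork before dispatch. State the protein's source, expression host and research use, and check whether an import permit is needed. Dry ice requires UN1845 marking, its net weight and a Class 9 label.
3. Ship on a Monday, avoiding holidays at either end, and keep half the batch in reserve.
4. Include some tested substrate and your activity figures, so they can check one aliquot on arrival and put the rest straight at −80 °C.

If replenishment can't be guaranteed, use a liquid nitrogen dry shipper rated for at least ten days. It costs more, but should comfortably outlast another five-day hold.

Dialysing into 50% glycerol and shipping unfrozen at −20 °C is another option, but only if a trial aliquot stays active for two weeks that way.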